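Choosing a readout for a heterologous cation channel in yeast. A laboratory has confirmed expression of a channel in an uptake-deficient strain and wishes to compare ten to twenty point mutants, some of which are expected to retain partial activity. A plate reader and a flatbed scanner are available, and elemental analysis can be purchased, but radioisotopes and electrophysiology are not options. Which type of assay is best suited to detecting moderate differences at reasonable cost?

Liquid growth curves in the plate reader, run at several potassium concentrations, are the best choice. They cost little and resolve partial activity that tenfold spot dilutions often miss.

- Use selective, potassium-free base medium buffered near pH 6. Pilot 0.5, 1, 2, 5, 10, 25 and 100 mM KCl with the wild-type channel and empty vector, then keep three or four limiting levels plus 100 mM, which reveals toxicity. A channel poorly suited to uptake may rescue only just below the level where vector cells start growing. For hERG, that is roughly 5 to 10 mM, and at 1 mM even functional channels can look dead. This window may not hold in every strain or medium, so confirm it in the pilot.
- Pregrow in 100 mM KCl, wash twice, and inoculate 200 µL at OD600 0.05. Read every 15 minutes for 48 hours at 30°C with shaking, or up to five days if rescue is weak.
- Test three independent transformants per mutant, with wild type, vector and blanks on every plate. Fill the outer wells with water to limit evaporation effects.
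- Compare maximum growth rates, scaled between vector and wild type. For close calls, run the full series and estimate the potassium concentration giving half-maximal growth.

Growth also reflects protein abundance and trafficking, so check weak mutants by western blot or GFP localisation before blaming conduction.

Scanned threefold spot dilutions, quantified in ImageJ, are the better option if the cells clump or the reader cannot incubate. Save elemental analysis for a few key mutants, where a short rubidium uptake time course measured by ICP-MS gives more direct evidence of transport, provided the channel passes rubidium.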